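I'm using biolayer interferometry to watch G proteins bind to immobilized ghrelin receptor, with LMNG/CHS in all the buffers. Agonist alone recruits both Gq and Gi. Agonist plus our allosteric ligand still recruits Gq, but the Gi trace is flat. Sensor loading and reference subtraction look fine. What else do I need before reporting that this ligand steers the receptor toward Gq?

You need that comparison in a bilayer. Whatever the instrument, a receptor in micelles may drop one partner under one ligand condition while its other interactions survive, and your sensor controls cannot detect that. Load receptor from the same purification in lipid nanodiscs, with empty discs as the reference. Record Gq and Gi binding without ligand, with each ligand and with both. Recovered Gi binding with both would mean the flat trace depended on the environment. Claim steering only if the loss holds in lipid and in a cellular Gi assay using both ligands together.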